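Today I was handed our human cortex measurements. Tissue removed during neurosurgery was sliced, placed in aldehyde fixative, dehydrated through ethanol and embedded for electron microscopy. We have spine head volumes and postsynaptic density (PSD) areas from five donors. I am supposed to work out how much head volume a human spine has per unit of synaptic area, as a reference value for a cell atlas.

It is tempting to think shrinkage cancels in a ratio, but here it may affect only my numerator. Heads in immersion-fixed, conventionally dehydrated slices can be much smaller than after high-pressure freezing, even when PSDs are unaffected. My ratio could be little more than half its proper value, and scaling both structures together would still leave it too low.

For a first estimate, I will take head volume ×1.81, equivalent to diameter ×1.22, and PSD area ×1. Those figures come from young mouse cortex, and reports are inconsistent, so I must test them in human tissue.

I will ask to divide the next specimens between our routine and prompt high-pressure freezing with freeze-substitution, matching layer, resin and orientation. With roughly 300 random profiles per preparation, I can fit the head area multiplier k by minimizing χ², then scale volumes by k^1.5. I will assess curved PSD lengths separately, and check the fit across all head sizes and between donors. Until then, the atlas gets both ratios, with the adjusted one marked provisional.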